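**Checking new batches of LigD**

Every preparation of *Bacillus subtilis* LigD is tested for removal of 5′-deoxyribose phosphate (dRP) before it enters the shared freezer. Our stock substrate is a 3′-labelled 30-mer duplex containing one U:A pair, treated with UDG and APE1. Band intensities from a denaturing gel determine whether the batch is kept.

1. Add 0.6 mM MnCl₂ and 10 µM dTTP, avoiding excess EDTA. Although cleavage itself is metal-independent, LigD must first fill the gap opposite the adenine.
2. Incubate with 60 nM enzyme at 30°C for 30 minutes to allow both filling and release.
3. Include a tube lacking dTTP, because the evidence for this dependence is limited and worth confirming.
4. Never reject a batch on a nucleotide-free reaction, even if Pol β works in it. Pol β needs no filling, so it succeeds where good LigD appears dead.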